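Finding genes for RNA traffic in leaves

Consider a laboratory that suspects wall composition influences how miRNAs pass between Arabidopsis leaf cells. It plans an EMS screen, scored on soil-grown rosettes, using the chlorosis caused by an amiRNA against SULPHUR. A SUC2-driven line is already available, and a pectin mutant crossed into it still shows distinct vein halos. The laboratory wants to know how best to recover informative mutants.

Place the amiRNA under the epidermal ATML1 promoter. This choice determines which mutants become visible. The nearly colourless epidermis connects to the green mesophyll through secondary plasmodesmata, so chlorosis reports passage across them. With SUC2, RNA also reaches young leaves through the phloem after loading mainly via primary plasmodesmata. The pectin mutant's halos therefore do not establish normal movement.

Select a fertile, single-locus line with pale blades and green veins. Confirm that mesophyll-expressed P19 lessens chlorosis and that a binding-defective form does not. In the M2, look for incomplete regreening across the blade, scored as chlorotic area over total rosette area relative to the parent.

The strongest candidates load AGO1 normally and maintain epidermal silencing while whole-leaf SULPHUR mRNA rises. Reduced amiRNA is insufficient grounds for rejection. Determine the mesophyll/epidermis amiRNA ratio, and treat a value below the parental one as a sign of impaired transfer.

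Support for this reporter's advantage remains limited. Crossing the pectin mutant into the new line offers a useful local check.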